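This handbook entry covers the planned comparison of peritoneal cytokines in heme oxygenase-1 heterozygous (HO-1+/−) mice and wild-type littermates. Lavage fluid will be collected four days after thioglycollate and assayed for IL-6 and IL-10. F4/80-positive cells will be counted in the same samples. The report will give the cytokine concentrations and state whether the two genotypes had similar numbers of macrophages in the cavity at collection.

Use the ordinary day-4 count. It misleads when it is taken as evidence of normal migration, because HO-1+/− mice reach normal counts even though their macrophages migrate less in transwells. A migration claim would call for a four-hour lipopolysaccharide (LPS) challenge and a transwell on unexposed cells. This report asks only how many macrophages are present, and the count answers that however they came to be there.

1. Inject age- and sex-matched mice intraperitoneally with 1 mL of 4% thioglycollate. Use one batch throughout, since batches can differ in how strongly they recruit.
2. On day 4, euthanize the mice, alternating between genotypes so that collection time does not favor either group. Give no LPS, which would alter both the cytokines and the cell numbers you want to measure.
3. Lavage each cavity with the same volume of cold PBS and record the volume recovered. A fixed input keeps cytokine dilution comparable. Note any bloody samples, since blood contributes its own cells and proteins.
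4. Centrifuge the samples cold and freeze the supernatants in aliquots. Prompt separation limits further cytokine release from the cells.
5. Resuspend each pellet in a known volume and count live cells. Block Fc receptors and stain for F4/80, gating out eosinophils, which also carry some of this marker.
6. Multiply the live cell total by the macrophage fraction, and correct for lavage recovery in the same way for every mouse. Percentages alone can hide differences in absolute number.
7. Assay both genotypes on the same cytokine plates, so that plate variation cannot pass for a genotype effect.
8. Report the difference in macrophage number with its confidence interval, which shows how close the groups are.

If the numbers agree closely, state that macrophage numbers were comparable at collection and proceed with the cytokine comparison.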